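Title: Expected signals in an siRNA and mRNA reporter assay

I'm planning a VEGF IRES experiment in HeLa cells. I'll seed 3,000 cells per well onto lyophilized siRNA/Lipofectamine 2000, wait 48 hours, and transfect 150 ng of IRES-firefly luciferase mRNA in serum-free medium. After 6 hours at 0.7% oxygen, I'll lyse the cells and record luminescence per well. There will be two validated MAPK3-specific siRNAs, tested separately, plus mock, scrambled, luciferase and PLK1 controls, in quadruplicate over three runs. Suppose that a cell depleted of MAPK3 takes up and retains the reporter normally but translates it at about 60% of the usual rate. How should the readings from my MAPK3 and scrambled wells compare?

Luminescence per well depends on the number of cells, the amount of reporter each contains, and how efficiently they translate it. You have stipulated normal uptake and retention, and delivering mRNA directly bypasses reporter transcription and splicing. That leaves translation and cell number.

Could two days without MAPK3 leave appreciably fewer cells? MAPK3 encodes ERK1, and HeLa cells also express ERK2, which covers most of the ERK requirement for growth and survival. Specific ERK1 depletion should therefore have little effect on cell number, particularly since the protein takes part of those 48 hours to disappear. As a rough guide, even 10% fewer cells would only move the reading from 60% to 54%. Producing a 40% drop through slower growth alone would mean losing about three quarters of a doubling out of roughly two, which is implausible here. The scrambled wells share the lipid exposure, serum withdrawal and hypoxia, so those stresses largely cancel.

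Your PLK1 wells should read very low because that knockdown does arrest and kill cells, and the luciferase siRNA wells should read low because the reporter is destroyed. Mock and scrambled wells should be similar.

With efficient knockdown, expect each MAPK3 siRNA to give about 60% of the scrambled luminescence after background subtraction, a drop of roughly 40% that reflects reduced translation of the reporter.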